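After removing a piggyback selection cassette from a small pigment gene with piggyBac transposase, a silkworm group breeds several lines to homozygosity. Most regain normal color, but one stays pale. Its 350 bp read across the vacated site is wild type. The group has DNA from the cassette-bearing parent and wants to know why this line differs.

Excision cuts DNA, the cell repairs it, and a read verifies only the bases it covers. Fly P-element excision lines can carry tiny indels 1–2 kb from a clean site, although cases are few and piggyBac may differ. Such changes escape both short reads and gels. It follows that you should sequence overlapping amplicons across the whole gene, its promoter and at least 2 kb each side. Only new changes are candidates, so sequence the parent too. Confirm differences by fresh PCR, and test complementation before blaming another gene.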